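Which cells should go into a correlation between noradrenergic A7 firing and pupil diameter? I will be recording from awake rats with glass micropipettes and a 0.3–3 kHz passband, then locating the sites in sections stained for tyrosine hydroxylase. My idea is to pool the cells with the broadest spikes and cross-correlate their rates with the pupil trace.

That pool would mix cell classes. Putative noradrenergic spikes in rat A7 overlap ordinary ones in width and usually lack a notch, but their trough is disproportionately delayed. On each peak-up average, time the trough and the post-peak baseline crossing from onset, then divide the former by the latter. Ordinary spikes give about 1.5, and candidates exceed about 1.7. That threshold still needs independent confirmation, so look for your histogram's gap before viewing pupil data. Other neurons can pass too, so correlate only candidates lying among stained neurons, taking slow, regular firing as support.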